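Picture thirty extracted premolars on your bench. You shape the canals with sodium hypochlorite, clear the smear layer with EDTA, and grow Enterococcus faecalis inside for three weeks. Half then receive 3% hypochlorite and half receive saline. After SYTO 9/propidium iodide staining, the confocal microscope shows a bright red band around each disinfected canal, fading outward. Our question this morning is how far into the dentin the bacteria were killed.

Dentin that has met hypochlorite can stain red with no bacteria in it, especially after EDTA. The eroded matrix probably holds dye, and the signal fades with depth just as killing would, so red/total fluorescence may flatter your irrigant. Shape with saline next time, and keep hypochlorite out of all preparation. Then give uninfected roots the full treatment and image them at the same settings and depths, because saline controls cannot reproduce that damage. The evidence is limited, so this is your check. If background and bacteria look inseparable, use culture.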